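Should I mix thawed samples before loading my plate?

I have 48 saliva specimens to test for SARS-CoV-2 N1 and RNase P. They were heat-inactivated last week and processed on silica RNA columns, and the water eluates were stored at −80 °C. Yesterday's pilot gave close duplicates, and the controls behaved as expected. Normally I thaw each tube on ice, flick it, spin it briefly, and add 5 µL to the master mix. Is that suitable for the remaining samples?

Best answer: Yes, carry on as usual. Mixing can be a problem when heated, buffered saliva goes straight into RT-PCR. There, stirring up the sediment can raise Ct values or cause false negatives, probably because inhibitory particles enter the well. Those tubes are left for at least five minutes and sampled from the top. The evidence varies between labs, so anyone using that workflow should compare mixed and settled spiked salivas for themselves.

Your specimens went through silica columns. The debris was left behind during purification, and the tubes you are thawing hold RNA in water. They have no saliva sediment to resuspend, so a settling period would serve no purpose.

Thaw the eluates on ice and flick them, since freezing can leave a solution uneven. Spin briefly to collect the droplets, then load your 5 µL. Include the extraction blank, no-template control and positive control, and interpret the plate with your validated cutoff. Your pilot gives you no reason to change any of this.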